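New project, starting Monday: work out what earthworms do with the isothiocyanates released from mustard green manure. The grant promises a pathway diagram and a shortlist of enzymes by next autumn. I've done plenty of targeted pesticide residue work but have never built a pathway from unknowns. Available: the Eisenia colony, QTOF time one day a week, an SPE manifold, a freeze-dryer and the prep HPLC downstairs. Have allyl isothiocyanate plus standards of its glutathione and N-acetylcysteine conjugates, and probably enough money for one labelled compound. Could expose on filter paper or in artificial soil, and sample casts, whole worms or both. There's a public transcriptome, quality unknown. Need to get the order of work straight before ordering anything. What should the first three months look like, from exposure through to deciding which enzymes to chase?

Find the metabolites first, confirm them with the label, and choose enzymes last. Your working hypothesis is glutathione conjugation followed by trimming to the cysteine conjugate, but invertebrates may finish with something other than N-acetylation.

Spend weeks 1 to 3 on methods and dose. Use moist filter paper in sealed jars, dosed in a hood, because allyl isothiocyanate is volatile and soil complicates extraction. Void adults' guts overnight and try roughly 0.01 to 10 µg/cm² to find a sublethal dose. Snap-freeze, extract in cold 80% methanol with 0.1% formic acid, and check recovery of both standards. Keep everything cold and acidic, as these conjugates dissociate. The parent shows poorly by electrospray.

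In weeks 4 to 6, sample five worms individually at 0, 2, 8 and 24 hours, plus casts and paper rinses. Include unexposed worms and dosed jars without worms. Run fresh crude extracts in both polarities with MS/MS, and look for exposure-dependent features, predicted conjugates and neutral loss of the isothiocyanate, 99.014. Include the cyclic mercaptopyruvate conjugate ([M−H]− 217.995) and its 4-amino analogue (217.011), though worms may make neither. The amino form can convert to the other during SPE and prep HPLC, so recheck after each cleanup step.

Get label quotes now, but order once the pilot shows uptake. I would choose allyl isothiocyanate labelled in the allyl group, ideally by at least three mass units, so that you can also follow allylamine. In weeks 7 to 9, dose a 1:1 labelled and unlabelled mixture and search for doublets. If the amino form is prominent, consider buying [¹³C₃,¹⁵N]cysteine instead and dosing its conjugate, as a gain of four mass units shows that the nitrogen is retained. Dose your conjugates separately to help order the steps, remembering that they can release the parent. Reserve prep HPLC and outside NMR for one or two major unknowns.

In weeks 10 to 12, check that the main products appear in soil with mustard, and assay fresh worm cytosol with 1 mM glutathione. Use pH 6.5 and boiled controls, because spontaneous conjugation is fast. Incubate casts separately to test for microbial metabolism.

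Meanwhile, check the transcriptome's species and BUSCO completeness. Shortlist glutathione transferases, gamma-glutamyl transpeptidases, peptidases and whatever the end products imply, favouring steps with demonstrated activity. The mercaptopyruvate conjugate alone does not establish an aminotransferase, and a precursor retaining the cysteine nitrogen suggests oxidation, perhaps by an L-amino acid oxidase, so test whether turnover needs a keto acid or oxygen. Freeze spare worms from every exposure, so you can sequence your own RNA if the assembly disappoints.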